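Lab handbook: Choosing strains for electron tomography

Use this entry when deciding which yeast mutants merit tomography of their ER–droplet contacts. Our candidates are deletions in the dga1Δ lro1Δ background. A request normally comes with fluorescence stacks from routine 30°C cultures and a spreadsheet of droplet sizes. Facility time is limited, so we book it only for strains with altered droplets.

These images come from cells that lack triacylglycerol and build droplets from steryl esters. At 30°C they make few, small droplets, so even seipin loss appears slight and worthwhile strains may be passed over. Step 2 matters most.

1. Preculture the parent, candidates and a matched sei1Δ or ldb16Δ control overnight, with at least three biological replicates. The control shows whether a defect is detectable.
2. Inoculate inositol-free synthetic medium with 2% glucose at OD600 0.1, and **shake at 37°C and 200 rpm for 24 hours**. This raises steryl ester levels and droplet number, exposing the seipin defect. A week of growth is unnecessary.
3. Run a 30°C set for reference, and confirm stationary phase and viability, because heat sensitivity would confound the result.
4. Stain with 1 µg/mL BODIPY 493/503. Collect whole-cell confocal stacks, ideally at super-resolution, to capture tiny droplets.
5. Make maximum projections, threshold, and apply watershed to split neighbors. Keep objects of circularity 0.8–1.0, using the fitted ellipse's major axis as the diameter. Inspect rejects, which may be clusters.
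6. Measure about 1,500 droplets per genotype and count droplets in at least 100 cells. Include empty cells to avoid inflating counts.
7. Bin diameters at 0.05 µm and compare Gaussian and log-normal fits by Akaike's information criterion, where lower is better. The parent is roughly Gaussian, while seipin mutants lose that shape through extremes that a mean conceals.
8. Drop a candidate only if the parent gained droplets and the control is clearly abnormal. Otherwise the run was uninformative.
9. Confirm hits without heat, which also alters phospholipids, acyl saturation and diacylglycerol. Use cells lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow in raffinose and add 2% galactose. Expect droplets in most control cells within an hour, whereas seipin mutants lag and look abnormal at 24 hours.

Record negatives as provisional, since genes outside the seipin complex may respond differently.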